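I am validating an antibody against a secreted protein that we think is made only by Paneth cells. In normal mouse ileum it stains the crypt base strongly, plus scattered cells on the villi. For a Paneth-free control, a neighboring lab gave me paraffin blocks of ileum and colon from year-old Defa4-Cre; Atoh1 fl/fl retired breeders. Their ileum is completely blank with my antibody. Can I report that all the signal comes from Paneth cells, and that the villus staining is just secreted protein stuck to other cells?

A blank section arises whenever the cells carrying the antigen are missing, and your blocks probably lack several cell types. Defa4-Cre nominally targets Paneth cells, but Atoh1 is also required by goblet and enteroendocrine cells. The cross serves for Paneth ablation in young adults, whereas by roughly six months you should expect broad secretory loss in the small intestine. An antibody that binds ileal goblet or endocrine cells could therefore give exactly your result.

Validate the tissue before using it to validate the antibody.

1. Confirm the genotype and age at collection for every block, and request age-matched Cre-negative tissue.
2. Stain adjacent sections for lysozyme, MUC2, chromogranin A and DCLK1. This is the decisive step, because it tells you what your negative control actually lacks.
3. Run the breeders' colon in the same batch. Its secretory lineages should be intact, so it shows whether the last three stains worked. Normal colon has no Paneth cells, so use control ileum for lysozyme.
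4. Count each cell type per crypt-villus unit. Do not take surviving DCLK1-positive tuft cells as reassurance about the others, since ileal tuft cells can form without Atoh1.
5. Co-stain normal ileum with your antibody and each marker to identify those villus cells.
6. Repeat your test on mutants aged 6 to 10 weeks, after checking against their littermates that goblet and endocrine cells remain. Corroborate it with tissue from a model that kills Paneth cells directly, which should leave no mutant clones behind.

If the villus signal persists in validated young mutants, Paneth secretion does not explain it.

The age effect rests on sparse, qualitative evidence from mice with excess TNF, and its onset is unknown. Your marker stains will show whether it applies to these blocks. Until then, the blank ileum cannot establish Paneth specificity.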